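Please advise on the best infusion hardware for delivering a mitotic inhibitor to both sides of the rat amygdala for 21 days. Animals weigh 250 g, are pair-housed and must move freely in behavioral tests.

I'd use two subcutaneous Alzet 2004 osmotic pumps (0.25 µL/h for 28 days), each feeding its own 28 gauge, low-profile, side-port cannula. A 250 g rat can carry both, and nothing needs tethering. Avoid splitting one pump with a Y connector, because flow favors the side with less resistance. A single ventricular cannula is simpler, but AraC given that way seems to act mainly near the ventricles and may miss the amygdala.

- Order single cannulas cut to length, since the targets are too far apart for most double assemblies and standard brain kits are too short. For basolateral amygdala, start near 2.8 mm posterior, 5.0 mm lateral and 8.5 mm below the skull at bregma, and confirm with dye.
- Prime the filled, bubble-free assemblies in sterile saline at 37 °C for at least 40 hours, and confirm that your inhibitor stays stable at that temperature throughout.
- Anchor with skull screws and dental cement, leave slack in the tubing, and close the skin over everything so cagemates can't chew it. Separate pairs for a few days while wounds heal.

The smaller Alzet 1004 (0.11 µL/h, primed for 48 hours) is better if solubility allows and you want less bulk and spread. For an unstable drug, use guide cannulas with repeated injections, though these need protective caps.

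Local infusion also needs validating, so first give intraperitoneal BrdU to a few inhibitor and vehicle rats and confirm that amygdala counts fall with the inhibitor.

The pumps will run beyond day 21, so remove them then if you need a washout. Check residual volumes and cannula placement on both sides at the end.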